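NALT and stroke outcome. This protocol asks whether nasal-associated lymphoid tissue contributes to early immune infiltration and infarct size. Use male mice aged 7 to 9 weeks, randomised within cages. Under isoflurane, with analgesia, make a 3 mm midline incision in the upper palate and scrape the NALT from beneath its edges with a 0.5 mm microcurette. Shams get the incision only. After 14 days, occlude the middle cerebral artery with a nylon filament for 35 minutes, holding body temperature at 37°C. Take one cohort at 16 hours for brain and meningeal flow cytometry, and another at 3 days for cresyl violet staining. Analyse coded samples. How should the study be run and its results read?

A lymphocyte in the NALT sits in one of two small strips on the nasal side of the palate. Within minutes of curettage, it has been removed, left among torn stroma, or missed. A missed cell in an intact fragment could keep responding, making an ablated mouse resemble a sham. To hide a substantial effect, however, much of the organised tissue would have to survive in many animals. The strips are only a few millimetres long and predictably placed, so a 3 mm incision and a 0.5 mm curette suit the target. Small remnants are likelier than a functioning organ, and although circulating lymphocytes keep arriving, they are unlikely to rebuild the lost architecture in two weeks.

A neutrophil meets a different situation. It is drawn into the wound within hours, and scraping provides a stronger signal than incision alone. Persistent inflammation could therefore alter the stroke response. By day 14, though, those first neutrophils are long dead and the mucosa should have healed, so this matters mainly in an animal with a persistent wound or weight loss.

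After the 35 minutes of ischaemia, myeloid cells begin entering the meninges and brain. At 16 hours they are still arriving, whereas lymphocytes remain sparse. Prompt perfusion and cold handling preserve that early picture, and by day 3 the dead tissue is well demarcated.

The study can run as planned, with scraping on both sides, recovered weight before occlusion, and nasal sections from the collected heads to confirm removal. Absolute leukocyte counts and oedema-corrected infarct volumes should be compared with shams. Lower values after ablation would support a contribution from NALT, while higher values would suggest protection. Similar values, with removal confirmed and reasonably narrow intervals, would mean that NALT is dispensable for these early outcomes, rather than that the surgery failed.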